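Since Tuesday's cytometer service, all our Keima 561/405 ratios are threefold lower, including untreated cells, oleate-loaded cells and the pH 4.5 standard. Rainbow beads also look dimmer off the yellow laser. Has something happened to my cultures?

Your cultures are almost certainly fine. Beads have no biology, and the pH 4.5 standard fell by the same factor as everything else, so the service has reduced your 561 nm signal.

Run the same bead lot with your saved settings and compare medians and peak widths with a pre-service file, checking every yellow laser detector and the violet Keima channel. Then work through these with the facility:

1. The settings may have changed. A new baseline or configuration can alter detector voltages or laser power. Compare current voltages with those recorded in your old FCS files and restore them if they differ.
2. The yellow laser may be misaligned, mistimed or underpowered. Suspect this if all its detectors are dim at unchanged voltages, with broader peaks pointing to alignment or delay. Ask staff to rerun QC, including laser delay and area scaling, and recall the engineer if that does not restore it.
3. A filter may have been swapped or badly seated. This is likeliest if only some yellow detectors are affected. Check the Keima bandpass, usually around 610/20, and its dichroic.

Send the engineer your before and after bead plots, and tell the facility now, since other users' PE and mCherry data may be affected. Avoid simply raising the voltage to hide an optical fault, because that will not recover lost resolution.

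Once it is fixed, run untreated cells and your neutral and pH 4.5 standards to confirm the old separation is back. Save the bead medians as targets for future sessions.

Data collected since Tuesday may be usable if the 561 signal remains well above that of untransduced cells. Express ratios relative to the same day's untreated control or pH standard and redraw the gates, without pooling raw ratios across the service. If an experiment cannot wait, use another cytometer or image live, since fixing the cells for later destroys the pH gradient Keima reports.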